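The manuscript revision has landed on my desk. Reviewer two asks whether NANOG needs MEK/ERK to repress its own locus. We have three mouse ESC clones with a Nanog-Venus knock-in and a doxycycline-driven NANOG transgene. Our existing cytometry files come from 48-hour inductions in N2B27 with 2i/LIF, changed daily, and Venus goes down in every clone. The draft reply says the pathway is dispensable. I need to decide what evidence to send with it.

A two-day measurement in 2i can include many hours of ERK activity. CHIR99021 allows pERK to climb back from about 8 hours after a medium change, despite 1 µM PD0325901 and regardless of doxycycline. Our reply is therefore premature.

The experiment I need uses PD0325901 by itself in serum/LIF, where pERK should stay down between daily feeds and autorepression should disappear. I'll adapt the clones for two passages to serum/LIF with neither drug, each singly, or both, keeping our N2B27 cultures alongside.

The picture varies among laboratories, so I'll blot pERK and total ERK at 1, 4, 8, 12, 16 and 24 hours after each feed, comparing PD0325901 and 2i on one membrane.

Each medium needs confirmed induction, matched uninduced wells and three biological replicates. Repression is 1 − (induced/uninduced), using Venus medians minus background.

If it vanishes with sustained suppression and survives where pERK rebounds, I'll report dependence, cross-checked with 2 µM SU5402 without CHIR99021. The word "dispensable" stays only if Venus still falls with pERK suppressed throughout.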